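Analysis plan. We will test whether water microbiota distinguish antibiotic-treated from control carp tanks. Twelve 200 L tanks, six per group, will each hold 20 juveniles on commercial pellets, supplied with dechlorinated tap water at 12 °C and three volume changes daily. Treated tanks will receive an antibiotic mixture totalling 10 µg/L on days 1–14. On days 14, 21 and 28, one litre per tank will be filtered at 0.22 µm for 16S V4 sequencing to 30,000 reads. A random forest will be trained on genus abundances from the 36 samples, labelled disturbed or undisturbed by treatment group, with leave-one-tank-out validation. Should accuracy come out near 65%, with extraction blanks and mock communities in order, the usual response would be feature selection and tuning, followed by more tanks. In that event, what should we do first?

Your classifier sees the relative amounts of bacterial DNA in a litre of water, while its labels record only which tanks were dosed. Tuning helps if a real difference is being poorly extracted, so I would first ask whether the samples called disturbed actually differ.

Clean blanks and mocks make laboratory failure unlikely, and 30,000 reads is ample for common genera. Holding out whole tanks prevents the model from scoring by recognising a tank. Twelve tanks do leave 65% hard to distinguish from chance, but more would help only if there is an effect to find.

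That is the doubtful part. A total of 10 µg/L is below typical inhibitory concentrations for many bacteria, and growth at 12 °C is slow. With three volume changes daily, much of the DNA may come from incoming water, feed and fish shedding common to both groups. Cells that are inhibited or newly killed still yield 16S sequence, too. Any response could therefore be faint even on day 14.

By days 21 and 28, the tanks have had 21 and 42 volume changes since dosing ended. Fish guts and biofilms might sustain a difference, but your labels simply assume it for two thirds of the treated samples. Perfect classification on day 14 and guessing afterwards would give about 67%, so your result could mean either a strong transient effect or almost none.

I would first test the disturbed label against the existing data, comparing treated and control communities separately on each day, with tanks as replicates in a permutation test and effect sizes set against variation among controls. Separation on day 14 alone would call for restricting the label to active exposure. No separation would call for revisiting dose and sampled compartment, and sustained separation would justify tuning. I am confident in that order, although mislabelling remains a risk until you look.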